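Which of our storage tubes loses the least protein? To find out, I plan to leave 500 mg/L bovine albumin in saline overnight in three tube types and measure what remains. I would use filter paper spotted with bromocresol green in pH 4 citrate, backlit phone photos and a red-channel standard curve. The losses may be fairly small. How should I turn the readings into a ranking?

A quick ranking from those spots could mistake scatter for differences between tubes, because pH 4 gives a needlessly shallow curve. Buffer at pH 5, where the slope is two to three times greater. Use 2.5 mM dye in 10 mM citrate, since extra buffer flattens the response.

Photograph saline standards, the starting solution and samples from replicate tubes together. Convert the readings to concentrations, then calculate percentage loss as 100 × (starting − remaining)/starting. Choose the tube with the smallest loss, treating differences within the replicate scatter as ties.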